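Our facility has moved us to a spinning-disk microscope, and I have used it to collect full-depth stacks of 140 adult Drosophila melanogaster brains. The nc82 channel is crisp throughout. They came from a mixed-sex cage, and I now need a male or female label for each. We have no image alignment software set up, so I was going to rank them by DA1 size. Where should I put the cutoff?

The strongest sex differences in an nc82-stained brain lie in the protocerebrum, in regions that cut across the traditional compartments. Together they are about 40% larger in males, with little variation between individuals, and you can see them in unaligned slices. Any DA1 cutoff would discard that evidence and mislabel brains unnecessarily.

Image some separate, known males and females, and view them side by side at corresponding depths. Follow the mushroom body peduncle to the ring around it, which is fuller in males. Next find the arch crossing above the central complex, which is thicker. Then examine the lateral junction, where these meet, and the pars intercerebralis region at the dorsal midline, both also larger. Consult DA1 and the medial gamma lobe tips last.

Before labeling the 140, score new, coded brains of known sex from your spinning disk. The evidence for visual scoring comes from one laboratory, so this check matters. Expect nearly all to be right. If they are not, revisit the landmarks and look for torn dorsal tissue or uneven staining.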